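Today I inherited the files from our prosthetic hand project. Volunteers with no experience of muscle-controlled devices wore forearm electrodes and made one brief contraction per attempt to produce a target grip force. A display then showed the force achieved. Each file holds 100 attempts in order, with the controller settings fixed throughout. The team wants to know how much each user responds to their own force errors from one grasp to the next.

These users had to discover how contraction translates into force. While they did, their errors would have been large and mostly on one side. If I regress across everything, those attempts will control the slope and depress the rate, and my answer will depend on how poor each first guess was. A constant-rate state-space model would not automatically help, since the same errors would drive it. I need to locate each user's steady state.

1. I will compute e as achieved minus target force and confirm that no catch-trial perturbations were inserted. Those restart learning and call for regressing the next error on perturbation size, which yields a different quantity.
2. I will fit an intercept-only regression with bisquare weights to attempts 91 through 100, giving a robust mean and its standard error, SE.
3. I will save the 95% interval width, 2·t(0.975, n−1)·SE, for those n attempts.
4. I will repeat this for 90 through 100, then 89 through 100, until attempt 1 is included.
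5. I will select the window with the smallest width. Extra settled grasps tend to shrink the interval, whereas learning grasps inflate it.
6. Using only that window, I will robustly fit e[t+1] − e[t] = b0 + b1·e[t] and record −b1, its confidence interval and the attempts included.

A window comes out even for someone who never settled, so I must mark it on a plot and look for level errors around zero. I will be suspicious of very short windows and see whether starting somewhat later changes the rate. That matters because the rule rests mainly on simulations and has not been compared with likelihood-based state-space fitting.

Finally, I will shuffle the selected errors and refit for reference. Independent noise gives roughly one without any correction, so I will present the rate as an index. A literal fraction would need an explicit noise model, which these data may constrain poorly.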